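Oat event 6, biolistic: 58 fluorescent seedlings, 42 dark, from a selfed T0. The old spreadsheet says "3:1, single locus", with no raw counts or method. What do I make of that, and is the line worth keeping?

Keep it provisionally, but treat the spreadsheet entry as unverified. Your counts don't fit 3:1 (chi-square 15.4, p below 0.001), though they are compatible with 1:1 (chi-square 2.56, p about 0.11).

There are three main explanations:

- Silencing or weak expression is common in biolistic lines and would put carriers in your dark class.
- Poor transmission through one parent, usually via pollen, gives about 1:1 even with a single locus.
- A chimeric T0 produces extra nulls, often unevenly between panicles, but inheritance becomes normal in the next generation.

The quickest test is transgene PCR on about 20 dark seedlings, with a few bright ones, wild type and an endogenous control. Look at their roots too, where chlorophyll won't hide a weak signal. If expression explains the whole shortfall, roughly 40% of the dark plants should be carriers. If they are all nulls, suspect transmission or chimerism.

If you find dark carriers, the old 3:1 may have been scored on grain. Bright endosperm can give dark seedlings in bombarded wheat, and possibly oat, so score some spare grains and follow each through germination.

Then self eight to ten bright T1 plants and score about 40 seedlings from each separately. A mix of 3:1 and fully fluorescent families means you have a usable line, and you can bulk the latter. Persistent 1:1 ratios or more dark carriers would make me switch events, unless this one is irreplaceable and you can screen every generation.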